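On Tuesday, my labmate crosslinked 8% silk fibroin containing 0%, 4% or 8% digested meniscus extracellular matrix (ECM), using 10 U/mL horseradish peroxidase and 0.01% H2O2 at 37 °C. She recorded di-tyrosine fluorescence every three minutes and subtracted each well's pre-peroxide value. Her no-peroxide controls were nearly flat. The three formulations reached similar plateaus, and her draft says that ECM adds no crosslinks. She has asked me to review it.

Add ECM-only wells at 4% and 8%, with both enzyme and peroxide. Reacting ECM can lose background fluorescence for about ten minutes, more so with more peroxide, and neither her baseline nor her controls would reveal that. Zero these wells where their averaged trace bottoms out, keep the subsequent rise, and report the drop separately. Compare each blend with the silk curve plus that rise, without assuming additivity. The loss within blends is unknown, so if adding the drop to their plateaus changes her conclusion, the question remains unresolved.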